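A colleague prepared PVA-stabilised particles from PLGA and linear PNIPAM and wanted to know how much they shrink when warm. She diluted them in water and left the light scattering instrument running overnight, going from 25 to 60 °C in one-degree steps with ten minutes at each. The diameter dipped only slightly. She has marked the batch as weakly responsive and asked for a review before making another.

Her programme may have hidden nearly all the shrinkage. Uncrosslinked PNIPAM particles end up larger when heated slowly through their transition, and waiting in water does not undo this. She should measure at 25 °C, jump directly to 60 °C at 10 °C/min or faster, and measure after about 30 seconds. She should report 100 × (1 − hot diameter/cold diameter) with the achieved rate, medium and time since heating. Steps belong in a separate run to locate the transition. In PBS or saline, she must read promptly, because aggregation can continue for hours.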